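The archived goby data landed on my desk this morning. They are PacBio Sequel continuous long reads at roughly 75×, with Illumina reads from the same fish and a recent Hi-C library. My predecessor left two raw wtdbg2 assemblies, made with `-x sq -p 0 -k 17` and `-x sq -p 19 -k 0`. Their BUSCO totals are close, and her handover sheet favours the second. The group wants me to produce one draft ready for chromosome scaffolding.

One command uses ordinary k-mers and the other compresses homopolymers, and these reads are full of insertion and deletion errors. As with noisy Nanopore data, the two seed types probably pick up different overlaps. Each assembly could therefore contain genes and joins absent from the other, and following the handover sheet might cost me both.

My priority is to see what lies behind those close totals. I'll rerun BUSCO with one version and lineage, then extract the complete identifiers from each full table. My rough ceiling on the gain is the count complete only in the weaker assembly divided by the count searched. I shouldn't expect to collect all of it. A whole-genome alignment will tell me whether either assembly continues where the other stops. If the weaker contributes nothing on either test, I can set it aside.

I should also check the logs for retained coverage. If I rebuild, `-L 15000` is only sensible provided enough reads are that long.

Assuming the two are complementary, I'll combine them in quickmerge. The more complete one will be the query, the minimum alignment will start at `-ml 10000`, and `-l` will sit near the other's N50.

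I'll score the raw merge against the raw inputs, since unequal polishing would distort BUSCO. It has to improve gene recovery and contiguity while duplication stays about level and the length stays reasonable for this fish. A bigger N50 could just mean bad joins.

The approach has only thin support, from Nanopore work on an aphid, so that comparison is my real test for PacBio. I'll include a Flye assembly, and I won't assume any of this extends to HiFi.

The winner gets three passes of Racon and three of Illumina-based Pilon, then haplotig purging with thresholds read from its own depth histogram. Finally, I'll use Illumina k-mers to look for absent or duplicated content and Hi-C contacts to break misjoins.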